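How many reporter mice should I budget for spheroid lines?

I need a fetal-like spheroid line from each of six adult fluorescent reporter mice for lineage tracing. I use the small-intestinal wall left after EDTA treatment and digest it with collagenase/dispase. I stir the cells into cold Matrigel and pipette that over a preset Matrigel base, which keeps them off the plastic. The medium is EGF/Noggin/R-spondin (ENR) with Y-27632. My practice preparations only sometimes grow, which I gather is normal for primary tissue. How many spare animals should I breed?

Best answer: You may need very few, because those failures are probably avoidable. Despite the base layer, your cells are suspended in gel from the start and never get to attach to its surface. Direct embedding works for roughly one mouse in three, whereas attachment followed by covering should work for nearly all.

Keep your base, using 150–200 µL per well in a 24-well plate, fully set. Take up the washed cells in liquid ENR with no Matrigel in it, and put about 250 µL on each base. Give them an hour at 37°C in 5% CO2. Only then draw off the medium gently and overlay 100–150 µL Matrigel. Once that is firm, add 500 µL ENR containing 10 µM Y-27632.

Move to basal medium without growth factors at 48 hours and refresh it every other day. Cysts should show at about six days, and ordinary domes are fine from the first passage.

This rests on one group's experience, so try both seedings on the same practice digests before settling your breeding numbers.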